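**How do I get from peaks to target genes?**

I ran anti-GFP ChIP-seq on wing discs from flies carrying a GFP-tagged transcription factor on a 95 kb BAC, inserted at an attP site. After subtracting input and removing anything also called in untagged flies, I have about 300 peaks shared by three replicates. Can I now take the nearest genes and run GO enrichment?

**Best answer:** First set aside every peak in the genomic interval the BAC came from, flanking genes included. Transgene reads map there, and the extra copies probably inflate background that neither control reliably removes. Such calls can make up a quarter of a short list, and they replicate because every tagged sample carries the BAC. Learn the motif from the other peaks, then restore only those with independent support, such as a strong match at a distinct summit. Evidence for this effect is limited, so compare the interval's peak density with its flanks.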